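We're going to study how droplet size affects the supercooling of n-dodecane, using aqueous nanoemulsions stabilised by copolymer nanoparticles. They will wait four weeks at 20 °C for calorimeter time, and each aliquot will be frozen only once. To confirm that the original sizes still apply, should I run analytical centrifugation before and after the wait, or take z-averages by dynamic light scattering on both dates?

Freeze–thaw damage is what people generally warn about, but it can't carry over when each aliquot is used once.

My concern is with checking a summary when your experiment responds to every member of the population. Two matching averages leave open how widely the members are spread around them.

Your emulsions can ripen for a month, becoming broader or even bimodal, with hardly any movement in z-average. This is an observed behaviour with no established explanation. Larger droplets generally freeze with less supercooling, so you could attribute their early freezing to the small droplets you originally made.

Choose centrifugation, because it separates the sizes before measuring them, whereas matching z-averages wouldn't show that the samples had escaped coarsening. Dilute to 1% v/v droplets, load 2 mm cells, and step the speed from 500 to 4000 rpm, with replicates on both dates. Calculating with the oil's density, 0.75 g/cm³, is adequate for detecting change, though ignoring the particle shell biases absolute diameters. Compare the full volume-weighted distributions, above all their widths. Where a sample has broadened or gained a second population, interpret its freezing against the aged distribution, or remake it.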